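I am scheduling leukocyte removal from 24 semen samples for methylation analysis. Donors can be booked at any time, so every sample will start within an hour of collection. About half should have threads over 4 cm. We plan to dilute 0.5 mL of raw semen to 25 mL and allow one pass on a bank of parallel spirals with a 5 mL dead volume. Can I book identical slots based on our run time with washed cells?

Samples deteriorating in a queue would normally be the scheduling worry, but your flexible bookings prevent it.

Your timetable does, however, borrow its processing time from a cleaner material than the one you will use. When a separator receives crude fluid, its early work may go into clearing interfering matter, so the time to move the liquid can be much shorter than the time to purify it.

For your viscous half, expect most leukocyte-sized particles to leave with the sperm on the first pass, despite the 50-fold dilution. Gel-like remnants probably force them off the inner wall. Sperm are unaffected, so yields will look fine, while leukocyte DNA could create a false association between viscosity and sperm methylation.

These samples need one or two passes to condition the fluid and further passes to purify it. Your volumes won't allow that. Each pass roughly halves the liquid, so 25 mL falls below your 5 mL dead volume on the third.

Grade each sample after liquefaction, and allow time for four passes plus counting for anything over 2 cm, since intermediate samples suffer too. Either dilute 2 mL to 100 mL, finishing near 6 mL, or dilute 1 mL to 50 mL and use fewer chips, with a dead volume safely below 3 mL. Keep the washed-cell flow rate per chip, recirculate the outer output and discard the inner. Before fixing the calendar, rehearse with a viscous sample and fluorescent 10-µm beads, counting beads, leukocytes and sperm after each pass. Set your slot length by the time it takes to reach your purity target.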